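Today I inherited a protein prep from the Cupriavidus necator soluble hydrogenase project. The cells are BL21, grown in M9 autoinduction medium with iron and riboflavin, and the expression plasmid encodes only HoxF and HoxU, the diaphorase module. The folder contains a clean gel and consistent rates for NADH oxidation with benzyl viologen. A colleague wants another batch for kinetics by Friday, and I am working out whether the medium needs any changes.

Nickel dose would matter if I were maturing the [NiFe] site in BL21. Labs find different optima there, so I would check from 1 to at least 100 µM myself. But that site sits in HoxH, and this plasmid encodes only HoxF and HoxU. They carry flavin and iron-sulfur clusters, and their reaction with benzyl viologen requires no nickel. I will keep the medium as it is, with its iron and riboflavin, purify the batch as usual, and confirm its specific activity against the folder's values before passing it on.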